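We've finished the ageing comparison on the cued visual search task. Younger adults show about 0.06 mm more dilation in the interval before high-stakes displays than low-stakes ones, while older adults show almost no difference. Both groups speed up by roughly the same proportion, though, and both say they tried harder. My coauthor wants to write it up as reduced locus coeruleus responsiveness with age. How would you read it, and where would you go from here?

I'd read it as a smaller anticipatory pupil effect in older adults with preserved motivation, which doesn't yet implicate the locus coeruleus. Older pupils are smaller and have less range, so the same central signal could produce less movement, and 0.06 mm leaves little to lose. Older adults might also respond later, or apply their effort after the display appears.

First, test the age by stakes interaction directly and plot the full time courses. Because the pupil lags, an interval average can miss last-moment preparation. If display onset is predictable, also compare dilation slopes from about 700 ms before it to 200 ms after, checking that this window suits each group's trace with conditions pooled.

Then compare dilation to the search display itself. If that shrinks similarly with age, a general limit on pupil movement is plausible. If it is intact and the stakes effect emerges only during search, with no earlier slope difference, a shift from preparation to reactive effort fits better. Check baseline diameter, data loss, eye surgery and medications, especially anticholinergics and alpha blockers.

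Next, I'd run a version with a 4 to 5 second anticipation period, scaling responses to each person's range between dim and bright screens. Add a separate effort task such as digit span, since the light response is an imperfect control for cognitive dilation. A selective anticipatory deficit surviving those controls would support a central explanation, though naming the locus coeruleus would need converging evidence such as imaging.

You can write up the dissociation now, with your coauthor's account as one possibility in the discussion.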